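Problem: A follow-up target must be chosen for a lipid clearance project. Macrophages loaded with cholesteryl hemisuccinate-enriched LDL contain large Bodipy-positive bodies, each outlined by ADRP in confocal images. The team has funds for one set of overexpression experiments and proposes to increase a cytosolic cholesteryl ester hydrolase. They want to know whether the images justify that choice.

Action: Locate the lipid before choosing the enzyme. These particles can produce ADRP outlines around endolysosomal deposits, whose contents a cytosolic hydrolase cannot reach. Stain LAMP-2 together with ADRP and Bodipy, then take single-slice profiles through the outlined bodies. Use a threshold that keeps acetylated LDL droplets negative. Flanking LAMP-2 peaks indicate endolysosomes, even with ADRP present. If those hold most of the Bodipy volume, investigate lysosomal processing first. If ADRP-positive bodies without LAMP-2 rings dominate, the proposal is reasonable. Reports from other labs vary, so confirm this in your cultures.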